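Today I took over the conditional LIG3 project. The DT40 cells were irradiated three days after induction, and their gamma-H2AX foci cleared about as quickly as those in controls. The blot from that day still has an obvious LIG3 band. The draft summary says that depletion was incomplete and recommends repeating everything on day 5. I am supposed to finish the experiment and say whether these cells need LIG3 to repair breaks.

Calling this incomplete depletion could discard the right time point and replace it with one confounded by apoptosis. By days 2 to 3, ligation in extracts is usually almost absent although the band remains. Normal focus clearance cannot settle it either, because cells can use LIG4 and LIG1.

What I need is plasmid joining, which in whole-cell extracts depends mainly on LIG3. Findings vary among groups, so I will follow activity, band, and apoptosis myself, daily to day 5 and at day 3.5.

I will freeze-thaw three times in hypotonic buffer, extract at 500 mM KCl, spin, and dialyze. Then 0.5 µg goes with 50 ng sticky-ended linear plasmid into 20 µl of 20 mM HEPES (pH 7.5), 80 mM KCl, 10 mM MgCl2, 1 mM ATP, and 1 mM DTT for an hour at 25°C. A gel of deproteinized DNA gives products/(products + linear substrate), which I will compare with control dilutions.

If day 3 cells are healthy, 5 µg also fails, and about 5 ng pure LIG3 rescues joining, that day stands. To exclude trace enzyme, I will repeat in nulls sustained by another mitochondrial ligase.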